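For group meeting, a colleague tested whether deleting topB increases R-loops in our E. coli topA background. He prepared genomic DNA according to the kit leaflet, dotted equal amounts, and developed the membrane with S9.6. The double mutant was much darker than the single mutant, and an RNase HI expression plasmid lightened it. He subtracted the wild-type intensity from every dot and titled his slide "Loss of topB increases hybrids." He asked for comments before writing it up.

Treat every preparation with RNase III, then accept as hybrid only the signal that added RNase H eliminates. The present slide cannot distinguish hybrids from double-stranded RNA, which also binds S9.6 and can persist because the kit's RNase A favors single strands.

The plasmid control does not close this gap. Contaminating RNA can be greatest in an R-loop-prone strain and scarcer when RNase HI is overproduced. R-loops may cause structured RNA fragments to pile up, although that explanation is not established.

The repeat should run as follows.

1. Prepare DNA from all strains in the same way. Cut the RNase A to half the leaflet's amount, since it can attack hybrids as well.
2. Measure out two aliquots of roughly 300 ng per strain in RNase III buffer. An extra aliquot, carried through without enzyme, will show how much of the original darkness was duplex RNA.
3. Supply both main aliquots with about 2 units of RNase III, and supplement one with RNase H. Allow three hours at 37°C.
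4. Clean up by phenol/chloroform extraction and ethanol precipitation. Apply equal amounts, about half of each, to the same membrane and probe it.
5. Confirm that the two-enzyme dots are close to blank. Persistent signal must not be counted, and calls for a stronger or longer digest.
6. Subtract each strain's two-enzyme dot from its own RNase III dot. Drop the wild-type subtraction, which assumes that all strains are equally contaminated.

If the double mutant still exceeds the single mutant, he has a semiquantitative case for more hybrids, and a drop with the plasmid then strengthens it. If the signal vanishes, rare or fleeting R-loops remain possible, as do hybrids lost in purification. For now, the slide should claim only an increase in S9.6-reactive material.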